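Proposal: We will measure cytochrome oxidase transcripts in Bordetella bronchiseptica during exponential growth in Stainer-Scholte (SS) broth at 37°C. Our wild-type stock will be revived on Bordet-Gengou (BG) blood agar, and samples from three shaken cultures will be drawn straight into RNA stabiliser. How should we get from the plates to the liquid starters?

Review: Transcript decay during harvest is the obvious concern, but immediate stabilisation covers that. I paused longer over the move between two very different environments. Cells bring their previous physiological state with them, and it can govern how they behave on arrival. Human natural killer cells stimulated right up to harvest, for instance, can make recipient mice lose weight, probably because they stay activated after washing.

For history to spoil your starters, however, you would need a strain that cannot manage this particular transfer. The mutant retaining only the oxidase Cta1 is one: for unknown reasons, it fails in SS broth when taken from BG, yet grows well after passage on SS agar. You are studying oxidases in wild type, for which direct inoculation is established practice.

Use the ordinary route. Grow the BG plates for about 48 hours at 37°C, check hemolysis, and pick a separate colony directly into each of three SS broth starters. Once they have grown, dilute to an OD600 of 0.1 and proceed.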